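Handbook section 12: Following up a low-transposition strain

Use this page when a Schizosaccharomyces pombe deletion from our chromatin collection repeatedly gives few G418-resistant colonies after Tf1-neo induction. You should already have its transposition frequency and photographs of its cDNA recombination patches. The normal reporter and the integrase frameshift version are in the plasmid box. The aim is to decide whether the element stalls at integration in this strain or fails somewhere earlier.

1. Add several integrase active-site substitutions to the control set. This matters most, because integrase protein raises recombination even when it cannot catalyze integration. A host mutant blocked only at integration keeps that help. The frameshift loses it and therefore sets the bar too low.

2. Confirm that each substitution abolishes integration and leaves protein levels normal. An unstable allele would repeat the frameshift's fault.

3. Assay wild type, the substitutions, the frameshift and the deletion together with the same reporter. Use replicate liquid cultures and count recombinants per viable cell, since patches can hide two- to fourfold drops.

4. Divide each frequency by the wild-type frequency. Call the mean of the substitutions B and the deletion's value R. Expect B near two-thirds and the frameshift a little under half. These expectations rest on few alleles, so use your own measurements.

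5. Set a cutoff slightly below B to allow for variation among alleles and replicates. With B = 0.67, 0.60 is a reasonable judgment.

6. Compare R with the cutoff and report R/B as a rough guide. A deletion that matches the frameshift lacks about a third of the expected signal and cannot be called integration-specific. Below the cutoff, suspect expression, reverse transcription, nuclear import or recombination itself. Integration may also be impaired, especially if transposition falls much further.

7. Quantify Gag and integrase, and set aside strains with either reduced twofold or more. Strains can pass the cutoff despite low protein.

8. Put the frameshift element into a passing strain. If its extra recombination comes from integrase protein, the signal should drop to that of the frameshift in a wild-type host.

9. Measure mature cDNA by DNA blot to check reverse transcription. Normal amounts do not establish nuclear delivery.

10. Record a strain that clears everything as a late-step candidate, because these tests cannot prove a direct role in integration.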